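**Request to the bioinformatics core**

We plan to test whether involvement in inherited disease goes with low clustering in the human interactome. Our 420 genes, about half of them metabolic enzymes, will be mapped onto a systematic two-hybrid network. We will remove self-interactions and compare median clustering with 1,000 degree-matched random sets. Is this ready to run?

**Reply**

Your groups differ in something besides disease that contributes to the measurement, and such a difference gets credited to whichever label is being tested. Lung cultures offer a possible example: a line covered by deeper liquid may pass nanoparticles later because they have further to travel, making the cells themselves look slow.

Here the extra ingredient is metabolism, which occupies sparse parts of the network. Your genes could look poorly clustered just for being enzymes, and the gap might even reverse against comparable genes.

Please add controls with the same functional composition before running it. Disease genes concentrate in functions with characteristic topology, which both your screen and your degree matching leave intact. Take Gene Ontology process terms with at least 500 genes whose children each have fewer, excluding electronic and interaction-derived annotations. Genes carry multiple terms, so improve each random non-disease set by repeated swaps, accepting those that bring its term counts closer to yours. Make 1,000 sets, and report matched and unmatched results together.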